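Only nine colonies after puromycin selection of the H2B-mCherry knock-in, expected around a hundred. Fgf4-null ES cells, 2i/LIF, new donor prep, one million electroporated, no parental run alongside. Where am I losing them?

My first suspect is the new donor prep, through endotoxin, degraded DNA or an overestimated concentration.

Heavy death before selection suggests toxic DNA or a harsh pulse. Good survival followed by few colonies suggests poor delivery, poor cutting or excessive puromycin.

Check the donor by digest and Qubit, and remake it endotoxin-free if doubtful. Repeat in null and parental cells, including the old prep if available and a GFP plasmid to check delivery. Recover for 48 hours, then select at the lowest dose that kills untransfected cells, often 0.5 to 1 µg/ml. Feed gently, as 2i colonies wash off. If only the nulls do poorly, try 2i/LIF plus 10% FBS on fibronectin, since they can grow very slowly in long-term serum-free culture and may leave colonies too small to spot.

Meanwhile, screen your nine for nuclear mCherry and both junctions. Two or three correct clones may be all you need.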